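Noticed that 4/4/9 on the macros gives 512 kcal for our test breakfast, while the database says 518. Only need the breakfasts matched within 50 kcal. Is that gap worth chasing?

No, it isn't worth chasing. The gap is 6 kcal, about 1% of the meal and well inside your 50 kcal tolerance. Differences that size are expected because 4/4/9 uses rounded averages, while databases may use food-specific factors or count fibre differently.

Use the same method for all the breakfasts, note which one in your methods, and carry on.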